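A hasty reader, seeing that a mutant bacterial signalling enzyme still controls its reporter gene normally, would call the altered residue unimportant. Yet the purified enzyme may be badly impaired. The little activity that remains is enough for the whole cellular response.

Drug screeners can make the same mistake with a reporter that dims when bacterial protein secretion is blocked. Partial inhibitors leave it bright, probably because dimming takes a strong block. In both cases, the signal is flat across a wide range of real activity.

**Exercise**

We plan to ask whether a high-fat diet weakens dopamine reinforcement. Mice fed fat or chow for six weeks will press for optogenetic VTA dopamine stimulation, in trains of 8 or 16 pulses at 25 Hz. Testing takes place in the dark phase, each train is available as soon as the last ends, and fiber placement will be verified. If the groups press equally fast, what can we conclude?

**Solution**

Normal function would be inferred from a task that even a weak input can drive fully, and such tasks conceal partial losses. Diet stands where the mutation or inhibitor stood, reinforcement is the hidden activity, and pressing is the reporter, probably limited by movement speed. We could conclude that stimulation still reinforces, but "diet has no effect" might overlook a large deficit.

With immediate re-arming, even 4 and 16 pulses can give similar rates, whereas a 1 s lockout after train offset can separate them. Whether it would expose a diet effect is untested, and findings on waiting vary: 3 s can suppress mice, although rats can persist on 20 s intervals. Pilot 4, 8 and 16 pulses in chow-fed mice, starting near 1 s and adjusting until rates are graded. Then compare the diets both at that lockout and with none.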